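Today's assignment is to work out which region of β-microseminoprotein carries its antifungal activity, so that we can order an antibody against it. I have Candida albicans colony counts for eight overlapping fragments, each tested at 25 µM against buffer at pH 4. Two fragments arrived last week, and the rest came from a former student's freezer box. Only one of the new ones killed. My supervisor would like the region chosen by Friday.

My map depends on the negatives being real, and six of them have been sitting in a freezer. Storage can silence these peptides reversibly, apparently through bound trace calcium, even when none is added to the assay. I could end up choosing an antibody target by delivery date.

Before drawing boundaries, I'll rerun all eight with and without premixing in 25 µM EDTA, one mole per mole of peptide. Replicate tubes will get roughly 10,000 cells in low-salt pH 4 buffer for four hours at 37°C. Killing is 100 × (1 − treated colonies / control colonies), using EDTA alone as the control for premixes and plain buffer for the rest. The active fragment plus EDTA will show that the run worked.

Any fragment that wakes up belongs on the map as active. Those that stay silent get a repeat at 50 µM EDTA, with a control at that concentration. Nobody knows how complete recovery is, so if an old negative decides a boundary, I'll have it remade before we order the antibody.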